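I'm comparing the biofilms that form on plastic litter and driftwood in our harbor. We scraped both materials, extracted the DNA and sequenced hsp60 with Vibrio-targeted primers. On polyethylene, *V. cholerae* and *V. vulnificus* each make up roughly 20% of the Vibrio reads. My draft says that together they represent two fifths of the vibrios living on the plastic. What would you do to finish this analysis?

First, put an even mixture of counted cells of your main species through your extraction and sequencing. Calculate e = read share / cell share, divide each biofilm share by its e, and renormalize. Check that this also recovers uneven mixtures.

Your two fifths could be nearer one fifth, because this assay tends to favor both species. Having hsp60 on both chromosomes may help them, but so may the primers, so halving is no calibration. That estimate has slender support and may not transfer to your protocol. Pending your check, write "40% of reads, probably overstating their share of cells."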